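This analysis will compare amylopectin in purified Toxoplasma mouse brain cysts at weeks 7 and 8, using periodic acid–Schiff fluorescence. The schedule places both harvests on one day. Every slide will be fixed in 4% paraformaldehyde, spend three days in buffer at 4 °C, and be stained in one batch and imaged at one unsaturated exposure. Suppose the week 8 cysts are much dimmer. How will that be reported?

Lower fluorescence at week 8 will be reported as less amylopectin. Preservation confuses such a reading when it varies between groups. Cysts fixed and stored in methanol at −20 °C are dimmer than those fixed in paraformaldehyde and held in cold buffer, so moving to methanol for the last harvest could imitate depletion.

Here both ages share their fixative, storage conditions, storage time, staining batch and exposure. There is no preservation difference to explain the drop. A sharp fall at week 8 also occurs when paraformaldehyde is used throughout, so dimness alone gives no reason to suspect the fixation.

The analysis will follow the ordinary course. We will outline each cyst, calculate its mean intensity and apply identical bin thresholds to both weeks. Values will be summarised by mouse, and the difference between weeks will be presented with its confidence interval. No comparison of fixatives or adjustment of intensities is called for, and a clear decrease will be written up as a decline in cyst amylopectin between the two weeks.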